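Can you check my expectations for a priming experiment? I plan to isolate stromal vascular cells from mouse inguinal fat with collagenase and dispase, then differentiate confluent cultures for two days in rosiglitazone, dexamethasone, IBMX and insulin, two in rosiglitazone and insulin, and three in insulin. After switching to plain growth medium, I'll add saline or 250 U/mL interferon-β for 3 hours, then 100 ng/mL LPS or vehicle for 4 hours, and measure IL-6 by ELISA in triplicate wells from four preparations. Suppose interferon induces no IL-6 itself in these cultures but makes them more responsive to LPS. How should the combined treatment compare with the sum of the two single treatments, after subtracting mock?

Interferon-β signals through its receptor and JAK-STAT proteins within minutes, and three hours is enough to change the expression of genes that shape a later response. LPS acts through TLR4 and NF-κB to induce IL-6, which should be readily measurable in the medium by four hours. The ELISA reports what has accumulated, so greater responsiveness to LPS should appear as a higher concentration.

I would consider whether the differentiation cocktail could suppress that response, since dexamethasone strongly inhibits IL-6 production and rosiglitazone can dampen it. However, dexamethasone has been gone for five days and rosiglitazone for three, with medium changes in between, and all four groups share that history. Neither should erase the priming you describe.

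The combined treatment should therefore exceed the sum of the single treatments. After subtracting mock, interferon alone contributes approximately zero, so the additive prediction is simply the LPS-only response. Anything above that is the priming effect. For illustration, if mock and interferon each gave 100 pg/mL, LPS gave 600 and the combination gave 1,100, the corrected sum would be 500 and the corrected combination 1,000. The real size of the excess can't be predicted from the protocol.

For each preparation, average the triplicate wells and calculate combined minus LPS minus interferon plus mock. Test whether those four values are above zero, which is equivalent to testing the interferon-by-LPS interaction within preparations. Use concentrations on the linear scale, because an interaction on the log scale tests departure from a multiplicative effect. Dilute the supernatants enough to keep the combined wells within the standard curve.

You should see mock and interferon alone together at the bottom, LPS above them, and interferon followed by LPS highest, giving a greater-than-additive response.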